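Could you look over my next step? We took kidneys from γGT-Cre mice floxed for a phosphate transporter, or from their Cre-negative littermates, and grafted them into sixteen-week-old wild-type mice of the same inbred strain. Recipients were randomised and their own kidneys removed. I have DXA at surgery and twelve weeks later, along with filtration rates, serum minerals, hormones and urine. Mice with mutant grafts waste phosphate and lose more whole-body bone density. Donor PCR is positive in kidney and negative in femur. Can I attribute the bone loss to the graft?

A hasty verdict would call your whole-body density confounded and send you off to dissect spines for no benefit. That concern belongs to mice that develop with both γGT-Cre and a floxed allele. In them, the spine can recombine despite a negative femur, and vertebral malformations may distort length and density. Your scanned animals are wild-type recipients. Their skeletons formed without Cre and contain no floxed allele, so whatever happened in a donor's spine stayed with the donor.

Go ahead with the ordinary analysis. Fit final density against graft genotype, with baseline density as a covariate, and add sex if you used both. Report the genotype coefficient with its confidence interval. If any donor supplied two recipients, account for that pairing.

Compare filtration rates between groups, since poorer graft function can also cost bone. Then present phosphate excretion, serum minerals and hormones beside the density result. With comparable filtration, you can reasonably attribute the extra loss to deletion of the transporter in the transplanted kidney, and whole-body density can remain your primary outcome.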